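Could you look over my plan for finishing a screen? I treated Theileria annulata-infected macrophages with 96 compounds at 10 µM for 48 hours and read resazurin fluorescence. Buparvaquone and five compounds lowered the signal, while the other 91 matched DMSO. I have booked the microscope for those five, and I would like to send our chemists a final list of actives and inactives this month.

Extend the booking to cover all 96. Resazurin mainly reports macrophage metabolism, and a compound can lower parasite load about as much as buparvaquone while the macrophages grow normally for days. Your 91 negatives could include such a compound. For now, list them as "no effect on host growth; antiparasitic activity not determined."

Repeat the treatment with DMSO and 50 ng/mL buparvaquone controls, then stain with DAPI and an antibody to H3K18me1, which marks parasite nuclei. Count host cells and parasite nuclei per cell, scoring at least 50 cells per condition in three experiments. Scoring cells simply as infected or uninfected would miss shrunken schizonts.

Calculate reduction as 1 − (treated nuclei per cell / DMSO nuclei per cell). Call hits on this alone, for example at three control standard deviations beyond DMSO.

Then consult host counts. Normal numbers identify a host-sparing hit, while reduced numbers call for a toxicity test on uninfected cells. Your original five might merely poison macrophages. Confirm hits at lower doses and in another infected line before sending the list.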